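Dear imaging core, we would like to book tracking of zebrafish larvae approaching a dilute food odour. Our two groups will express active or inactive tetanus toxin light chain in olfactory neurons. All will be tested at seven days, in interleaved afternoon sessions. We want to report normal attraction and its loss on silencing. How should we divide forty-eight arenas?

Thanks for the details. Daily rhythms would be the usual concern, but interleaving covers them. Before dividing the arenas, notice that even your reference fish will make a foreign protein in the cells under study. A comparator chosen for lacking one action may have others, and those can conceal part of a treatment's effect. PIR3.5, sold on its inability to inhibit a kinase, inexplicably kills certain leukaemia cells more readily than the real inhibitor.

If your inactive light chain is similarly burdensome, healthy fish will seem less attracted than they are, and the total loss will look too small.

In fly larvae, inactive toxin can reduce attraction to a level between non-expressing and silenced animals. That is only grounds for suspicion in fish, so please check directly. Allocate sixteen arenas to each toxin and sixteen to matched fish expressing neither, mixing all three within sessions. Use the last group for normal attraction. Treat the inactive-toxin score as a possible underestimate unless its difference from that group is small, with a narrow confidence interval.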